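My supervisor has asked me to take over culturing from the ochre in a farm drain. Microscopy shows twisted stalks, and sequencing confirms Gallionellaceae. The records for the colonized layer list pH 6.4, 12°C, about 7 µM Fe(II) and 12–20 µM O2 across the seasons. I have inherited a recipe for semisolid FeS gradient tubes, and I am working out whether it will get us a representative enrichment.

A tube selects for whatever thrives at the spot where cells accumulate, so that is the chemistry I must compare with the drain. In semisolid medium, the band sees roughly 10–30 µM O2 and only a little dissolved iron. Had this layer contained 60–150 µM O2 and abundant Fe(II), I would need liquid medium, with a bare agarose shelf to catch sinking cells beside the FeS. But it stays at or below 20 µM all year, and its iron is low too. The inherited recipe fits.

I will therefore pour flat plugs and semisolid overlays, using the drain's major ions and pH. I will inoculate a dilution series and keep it in the dark at 12°C alongside sterile blanks. When distinct bands appear, I will look for cells and stalks, then transfer from the highest dilution that grew. Suitable chemistry does not guarantee that I will catch the dominant lineage, so I will compare the enrichment with our field sequences before calling it representative.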